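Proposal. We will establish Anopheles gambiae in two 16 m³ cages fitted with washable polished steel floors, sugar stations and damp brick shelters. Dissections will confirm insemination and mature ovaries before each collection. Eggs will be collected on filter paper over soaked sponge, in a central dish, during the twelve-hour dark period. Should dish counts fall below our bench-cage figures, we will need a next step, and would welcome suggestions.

Review. Low counts would ordinarily point to failed mating or feeding, but your dissections will already have covered both. The unverified step is the journey to the collector. Where animals must locate a small site within an extensive surface that mimics it, a poor harvest may simply mean that they deposited their output elsewhere.

Polished steel probably mimics water for this species, and females in large unlit cages often lay on similarly reflective aluminium floors. Your dishes would then underreport a healthy colony. Adding adults or blood meals would cost weeks and leave the loss in place.

The next step should be to inspect the floor for eggs and light the dish, and I would adopt both from the outset. Move the dish next to the shelter before dusk, and direct a dim, cool lamp at it for the entire dark period, from a supply that the room timer cannot interrupt. Specify the least light that visibly distinguishes the dish, with minimal spill. Counts from pre-cleaned floor patches on lit and unlit nights should show whether eggs are shifting to the paper. A matte floor covering is a sensible fallback, although it has not been compared with the lamp, so budget first for one lamp per cage.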